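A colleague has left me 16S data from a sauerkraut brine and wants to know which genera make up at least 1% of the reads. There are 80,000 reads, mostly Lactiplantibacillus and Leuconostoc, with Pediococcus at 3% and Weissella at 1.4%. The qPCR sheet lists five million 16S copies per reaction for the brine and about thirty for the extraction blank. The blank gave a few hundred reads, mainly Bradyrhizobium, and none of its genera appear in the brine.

Amplicon reads come from whatever templates enter the PCR, which means sample DNA plus a little bacterial DNA from the reagents. Each source gets reads roughly in proportion to the copies it supplies.

When a sample supplies very few, a single stray molecule can become a visible cluster. Such molecules enter reactions by chance, so they may show up in a sample and miss its blank. In that situation I would have to measure taxa against a dominant contaminant, or run replicate PCRs.

Here, though, the reaction received five million copies. A genus at 1% represents something like 50,000 of them, while the whole reagent background is about thirty. One stray molecule would be expected to give far less than one read out of 80,000. Chance reagent contamination cannot produce anything near the level I have been asked about, and the ordinary workflow is right.

1. I'll confirm that the reads were quality filtered and chimeras removed, since those artifacts occur at any load.
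2. I'll drop tiny clusters under our usual 50-read limit, which is well below the roughly 800 reads needed for reporting.
3. I'll check the taxonomy, remove any cabbage chloroplast or mitochondrial reads, and sum the rest by genus.
4. I'll record the routine comparison with the blank. It shares no genera with the brine, so nothing needs removing.
5. I'll divide each genus count by the remaining total and list those at 1% or more, noting that read shares are not exact cell proportions.

On the current table, that gives Lactiplantibacillus, Leuconostoc, Pediococcus and Weissella. The last two need no special qualification, and I have no reason to order extra PCRs. Rarer genera may well live in the brine, but they fall outside the request. The list can go back this afternoon.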